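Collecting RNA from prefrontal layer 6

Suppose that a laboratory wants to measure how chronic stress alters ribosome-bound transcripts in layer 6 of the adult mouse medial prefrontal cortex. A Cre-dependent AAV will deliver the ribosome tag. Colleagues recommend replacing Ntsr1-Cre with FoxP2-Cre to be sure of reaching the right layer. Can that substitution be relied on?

FoxP2-Cre labels mainly layer 6 in this region, so it provides enrichment. It also labels some layer 5 cells, and its axons reach the ventral tegmental area as well as thalamus. The RNA should therefore not be called purely corticothalamic.

An untested Ntsr1-Cre colony carries a larger risk. Laboratories obtain conflicting patterns: mostly layer 6 with a line listed as GN209, but accumbens-projecting layer 5a cells and no layer 6 with GN220. The founder may or may not be responsible.

Test either driver before homogenizing tissue. Record its founder, and inject two or three mice with a Cre-dependent reporter in deep prefrontal and motor cortex. Immunostain for the reporter, calbindin (layer 2/3), Ctip2 (layers 5b and 6) and FoxP2 (layer 6). Count somata in and above layer 6, and examine accumbens and mediodorsal thalamus. Require about 100 labeled cells before accepting that a target is empty.

Keep Ntsr1-Cre if layer 6 and thalamic labeling prevail. If it misses layer 6, collect from validated FoxP2-Cre mice and report the RNA as enriched for that layer.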